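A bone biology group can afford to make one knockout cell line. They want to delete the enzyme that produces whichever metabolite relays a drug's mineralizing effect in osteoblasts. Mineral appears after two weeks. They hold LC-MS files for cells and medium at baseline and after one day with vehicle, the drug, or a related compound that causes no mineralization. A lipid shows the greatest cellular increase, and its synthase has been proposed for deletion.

**1. What matters most in choosing the enzyme?**

First establish which metabolites change specifically with the mineralizing drug. If the related compound also raises that lipid, its synthase is a poor bet, whatever the size of the rise.

Confirm that the related compound reaches its target without causing mineralization, since failed delivery would make the comparison misleading. Check that the groups were profiled together and that pilot expression data support the sampling day. Remove medium ingredients and changes also seen with vehicle, and retain significant shifts in either direction. Run ANOVA followed by Tukey's test. Give priority to metabolites for which the drug differs from both controls and the controls resemble each other. Remaining differences between the two compounds rank next, with shared effects at the bottom.

**2. Could the right enzyme make something that decreases in the cells?**

Yes, because cellular abundance reflects synthesis plus uptake, minus consumption and export. Osteoblasts could make more of a signal yet hold less of it. Once diluted, it may never appear in the medium's feature table. Integrate all candidates in the raw medium data at their masses and retention times, with no minimum intensity. Advance those that rise, including any depleted in cells, and do not eliminate those you cannot see. This reasoning has little direct evidence behind it, and many falls may mean only consumption or slower synthesis.

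**3. What must be shown before making the line?**

Add the exact top candidates at several doses and measure mineral and viability. Save class stand-ins for lower ranks, because even a small chain-length difference can abolish activity. Test any hit's structural neighbors and breakdown products. Then measure its biosynthetic enzyme and follow labeled precursors into it, labeling each building block in case an endogenous pool drowns one label. Exclude leakage from damaged cells before inferring secretion. Choose the enzyme behind a specific, active metabolite that the cells demonstrably make. The knockout will test whether the drug needs it.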